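Spinning stallion semen through density layers is meant to select sperm with intact DNA. I read that damaged and healthy cells both float on 40% iodixanol, the density medium, so collecting there barely reduces damage. It takes a 30% layer to part them.

Something similar affects the counting of DNA nicks with fluorescent nucleotides. Impurities in the dye can travel with DNA on a gel and inflate its signal unless a spin column removes them first. Both times, two things stop in one place and the desired one gets the credit.

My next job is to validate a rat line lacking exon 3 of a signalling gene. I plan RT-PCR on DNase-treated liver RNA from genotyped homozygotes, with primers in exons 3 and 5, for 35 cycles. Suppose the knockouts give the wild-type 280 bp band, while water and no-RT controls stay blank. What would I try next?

I too would be naming something by where it stops, which lumps together everything that travels alike. My equivalent of the damaged sperm could be a retrocopy, a spliced message reinserted elsewhere in the genome. It would survive the deletion and, if transcribed with both primer sites, make a true null look leaky. Mouse Rap1a does this, though in my rats it's only a suspicion. Neither a finer gel nor cleanup would help, since the products would be equally long and both come from real RNA.

So before rejecting the line, I'll search rat assemblies with the spliced sequence for intronless matches and align them with the parent. Then I'll clone the knockout band and sequence several clones. Variants matching another locus would identify a copy, whereas truly parental sequence would point to contamination, misgenotyping or incomplete deletion.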